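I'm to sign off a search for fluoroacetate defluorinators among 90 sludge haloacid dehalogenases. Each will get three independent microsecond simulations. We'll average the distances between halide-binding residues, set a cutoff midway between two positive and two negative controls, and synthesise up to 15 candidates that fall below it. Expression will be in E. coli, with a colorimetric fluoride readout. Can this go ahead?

My first instinct is to question sampling, but triplicate microsecond runs are respectable for local distances.

What bothers me more is an irreversible filter calibrated on four examples. A line drawn to separate a handful of cases will seem convincing even if the quantity has no wider predictive value. And if I test only what passes, I never see what I lost.

Here that quantity is pocket compactness, which doesn't distinguish defluorinators across the family. Specificity comes partly from outside the active site, notably the C-terminus. We could leave active enzymes among the rejects and call the sludge a poor source. I can't fall back on phylogeny, since both activities share clades.

I'll ask to replace the filter. We should collect assayed positives and negatives, align them with our 90 with termini intact, and fit a 1,000-tree random forest. Its track record is short, so I want cluster-held-out performance compared with a nearest-homolog baseline. If both are poor, we choose for diversity. If the forest predicts well, we order twelve diverse high scorers, preferably above 0.8, and three lower ones.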